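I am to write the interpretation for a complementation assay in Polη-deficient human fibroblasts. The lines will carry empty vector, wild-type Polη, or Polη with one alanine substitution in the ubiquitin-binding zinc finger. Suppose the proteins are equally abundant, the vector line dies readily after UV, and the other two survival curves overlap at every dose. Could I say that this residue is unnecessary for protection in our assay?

I would want a deletion and chromatin fractions if I were using poor rescue to argue that the finger is required. A point mutant can reach chromatin badly and hide protection that a nuclear-targeted truncation reveals.

Here, though, the mutant matches wild type, and the vector line shows that the assay detects missing Polη. There is no lost rescue to explain, so the ordinary comparison suffices. I will write that the residue is dispensable for UV survival under these expression and assay conditions, keeping the claim to that residue.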